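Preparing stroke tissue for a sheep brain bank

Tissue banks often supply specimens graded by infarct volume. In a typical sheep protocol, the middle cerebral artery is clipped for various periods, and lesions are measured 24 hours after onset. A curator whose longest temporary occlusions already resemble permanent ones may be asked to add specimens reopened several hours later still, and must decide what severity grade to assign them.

Measure each new reopening time against concurrent permanent occlusions before assigning a grade. Confirm reflow, keep the endpoint identical, and record swelling separately. Borrowing the permanent grade is unsafe because late reperfusion can enlarge a lesion even after an apparent plateau. In the spontaneously hypertensive rat, a reasonable expectation at 24 hours is parity with permanent occlusion for release at 2 to 4 hours, and about one and a half times that volume for release at 6. This evidence is slight and laboratories differ, so determine locally whether and when sheep show an excess.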